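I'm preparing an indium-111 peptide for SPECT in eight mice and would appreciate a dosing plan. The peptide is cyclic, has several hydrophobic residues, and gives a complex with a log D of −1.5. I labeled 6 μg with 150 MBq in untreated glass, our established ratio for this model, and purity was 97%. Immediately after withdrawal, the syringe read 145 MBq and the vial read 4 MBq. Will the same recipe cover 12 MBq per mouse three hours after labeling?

Writing off most of this batch as stuck to the glass would badly underestimate your supply. A few micrograms of a peptide with hydrophobic residues can indeed remain largely on an untreated vial, regardless of a negative log D. However, you withdrew 145 of 150 MBq, and the vial reading accounts for nearly all the rest. Your recovery is about 97%, so keep the vial and peptide mass you have.

Calculate usable activity as starting activity × recovery × purity × decay factor. Indium-111 has a half-life of about 67 hours, so about 0.97 remains after three hours. You will have 150 × 0.97 × 0.97 × 0.97, or roughly 137 MBq. Eight mice need 96 MBq, which leaves ample room for syringe dead space.

Prepare the batch as before, confirm its purity, and dispense eight doses. Assay each syringe before and after injection, and record the net activity and peptide mass for each animal. The recipe covers your session as it stands.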